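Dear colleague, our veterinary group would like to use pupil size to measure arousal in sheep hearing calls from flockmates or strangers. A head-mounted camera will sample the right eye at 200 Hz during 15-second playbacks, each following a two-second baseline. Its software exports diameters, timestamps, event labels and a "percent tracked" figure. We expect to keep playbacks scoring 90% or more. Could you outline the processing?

Begin by testing that percentage against the samples. In human head-free recordings from the SMI RED250 with BeGaze software, long gaps labeled as blinks don't lower the tracking score, so near-perfect trials can lack about a third of one eye's signal. That isn't established for your camera or for sheep, but the same behavior would leave you averaging playbacks with seconds missing.

1. For every playback and baseline, count unprocessed right-eye samples with positive diameter and no blink label.
2. Divide by 3,000 or 400, respectively, to obtain coverage. Note the longest blink.
3. If brief blinks explain any disagreement, retain your screen and usual blink removal.
4. If large deficits or multi-second blinks emerge, first try the RED250 limits, rejecting playbacks with blinks over 5,000 ms or baseline blinks over 500 ms. Require 0.8 seconds of valid baseline, or 160 samples. Recheck coverage, since short gaps accumulate.
5. Remove zeros and blinks, plus 100 ms on both sides of blinks.

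Report usable seconds and each rule's exclusions. Start this count with your first animal, while you can still add playbacks.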